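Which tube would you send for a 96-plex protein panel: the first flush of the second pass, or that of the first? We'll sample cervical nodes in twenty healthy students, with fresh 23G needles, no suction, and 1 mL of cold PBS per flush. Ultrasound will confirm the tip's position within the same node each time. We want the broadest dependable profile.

Many would fear missing the node on re-entry, but your imaging covers that. The choice turns on your diluting a few microliters so heavily. Near an assay's floor, a scanty specimen loses information outright, whereas a contaminant is diluted too and can be measured separately. Favoring the undisturbed node for its cleanliness could therefore cost you low-abundance proteins and make your students seem more different than they are.

Send the second pass's first flush. It generally shows more proteins and better agreement between donors, though the data are too sparse to say by how much, and the mechanism is unknown. Spin it at 400 g for five minutes and freeze the supernatant at −80°C, without adding later flushes.

A pink tube is still usable, as equally diluted blood lacks many of the proteins these samples contain. Confirm that in at least some students by filling a matching needle with finger-prick blood, flushing with 1 mL, and assaying it under the same detection rule.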